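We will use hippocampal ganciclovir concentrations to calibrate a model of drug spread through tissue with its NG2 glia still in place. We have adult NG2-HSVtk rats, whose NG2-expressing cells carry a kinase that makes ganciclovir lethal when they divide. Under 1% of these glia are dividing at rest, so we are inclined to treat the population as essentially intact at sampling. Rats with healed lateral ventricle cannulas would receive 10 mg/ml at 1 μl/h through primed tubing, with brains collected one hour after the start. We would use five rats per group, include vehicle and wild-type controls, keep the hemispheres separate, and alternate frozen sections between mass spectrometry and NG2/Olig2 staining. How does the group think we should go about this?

The figure of under 1% describes a snapshot, so it only reassures you if the exposure is short. Over days, more NG2 cells would enter division, and losses would prompt their neighbors to divide and become vulnerable too, though findings on how much depletion this causes vary from lab to lab. Here, though, the drug has one hour to reach the hippocampus, become phosphorylated, enter replicating DNA and trigger death. That sequence generally takes many hours. Even if every dividing cell died immediately, you would lose only about one in a hundred, with no time for replacement divisions to amplify the loss.

Could the kinase alter the concentrations without killing anything? It can phosphorylate ganciclovir in resting cells, trapping some as charged products that an assay for the parent drug would miss. But NG2 glia are a small fraction of the tissue, the exposure is brief, and your wild-type rats provide the comparison that would reveal a sizable effect on spread.

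The infusion itself might also disturb the tissue. At 1 μl/h you deliver one microliter containing 10 μg of drug, while a rat makes roughly a couple of microliters of cerebrospinal fluid every minute. You are adding around 1% to that flow, so meaningful pressure or swelling is unlikely. Healed cannulas avoid the burst of proliferation that follows fresh injury, and primed tubing prevents dead space from consuming your hour.

Finally, concentrations should fall steeply away from the ventricle and differ between sides, so pooled tissue could mislead the model. You already keep the hemispheres separate, and freezing limits further diffusion. Alternating sections also lets you see the NG2/Olig2 population immediately beside the tissue you measure, with vehicle animals as the baseline. Five rats per group is reasonable for that calibration, since you are not trying to resolve a 1% cell loss.

I am confident that you can treat the NG2 population as essentially intact at one hour, and none of these concerns calls for a change. Go ahead as planned.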